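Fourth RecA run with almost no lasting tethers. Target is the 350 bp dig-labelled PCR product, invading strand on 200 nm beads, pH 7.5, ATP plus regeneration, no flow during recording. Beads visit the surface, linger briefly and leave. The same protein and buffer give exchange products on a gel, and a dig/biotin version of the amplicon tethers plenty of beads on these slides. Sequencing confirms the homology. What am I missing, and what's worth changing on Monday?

I'd suspect the blunt target. Short, fully duplex DNA can exchange well in bulk yet give almost no lasting tethers at pH 7.5. Single-stranded tails help, probably by easing invasion.

On Monday, try pH 6.5, which favours RecA nucleation, though completions will still be uncommon. Also start a tailed target for use at pH 7.5. Make the digoxigenin strand and a shorter, nested outgoing strand by PCR, removing each unwanted strand with a phosphorylated primer and lambda exonuclease. Anneal them to leave 35 to 40 nucleotides complementary to the invader at each end. Gel purify the hybrid, since bare anchors can capture beads, and run a no-RecA control.

Before ordering, check that the digoxigenin and biotin primers come from opposite ends of the amplicon. Otherwise the product floats away, though all your controls look fine. To confirm, heat and anneal the target with excess invading strand, without RecA, then add it to a chamber with beads. Only the right arrangement gives plentiful tethers. If yours is wrong, move the label to the other primer.

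If tethers stay scarce, compare dwell times with a heterologous target, and try 1 mM ATPγS instead of ATP and regeneration. Lasting, homology-dependent tethers would implicate filament turnover, so keep 1 to 2 µM free RecA in the chamber and try dATP. If there is still no difference, check ssDNA loading on the beads and match the gel reaction's temperature.

To confirm displacement, or if completions remain rare, put the bead on the tailed target's outgoing strand, add free filaments and score bead release against a no-RecA control.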